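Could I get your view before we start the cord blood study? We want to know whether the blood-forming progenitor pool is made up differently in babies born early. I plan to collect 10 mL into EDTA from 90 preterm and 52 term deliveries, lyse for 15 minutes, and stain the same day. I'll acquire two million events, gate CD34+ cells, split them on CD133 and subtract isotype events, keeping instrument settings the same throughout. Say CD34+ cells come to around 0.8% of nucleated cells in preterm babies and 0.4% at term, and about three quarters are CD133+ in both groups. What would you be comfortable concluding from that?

Two measurements need separating here: how common CD34+ cells are, and how that population divides. Two million nucleated events would give about 16,000 CD34+ cells in a preterm sample and 8,000 at term, ample for the split. CD34+CD133+ cells would be about 0.6% and 0.3% of nucleated cells, a doubling that simply follows the doubling of the parent population.

One possible concern is that endothelial progenitors can share these markers. To explain the frequency difference, they would have to make up about half of the preterm CD34+ gate, and even hiding a ten-point shift in the CD133 split would take a substantial admixture. Cord blood CD34+ cells are overwhelmingly haematopoietic, and true endothelial colony-forming cells are orders of magnitude rarer, so this is very unlikely to alter the reading.

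The denominator matters more. Preterm blood tends to contain fewer neutrophils and more nucleated red cells, which lyse inconsistently. These differences pull the CD34+ percentage in opposite directions and could appreciably change the size of the gap, so a doubled percentage need not mean twice as many cells per millilitre. That claim would need counting beads or a matched cell count. Neither difference affects the CD133 proportion, which is calculated within the CD34+ gate.

The comfortable conclusion is that CD34+ progenitors are about twice as frequent among nucleated cells in preterm cord blood, while the pool's composition, as defined by CD133, is similar in the two groups. The CD133+ and CD133− subsets are enriched together, with no sign of a selective shift towards the more primitive CD133+ phenotype. The confidence interval on the difference in CD133 proportion will show how small a shift is excluded. Lineage bias, function and finer subsets remain outside what these two markers can establish.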